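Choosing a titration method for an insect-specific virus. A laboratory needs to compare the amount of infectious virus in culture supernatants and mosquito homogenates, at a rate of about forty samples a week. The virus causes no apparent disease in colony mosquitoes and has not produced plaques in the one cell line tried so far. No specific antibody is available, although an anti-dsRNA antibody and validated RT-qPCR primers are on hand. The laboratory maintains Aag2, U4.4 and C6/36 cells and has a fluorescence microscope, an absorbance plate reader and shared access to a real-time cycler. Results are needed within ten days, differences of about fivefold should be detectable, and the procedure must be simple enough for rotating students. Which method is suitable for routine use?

The best choice is an endpoint dilution assay (TCID50) on C6/36 cells, scored by anti-dsRNA immunofluorescence. It measures infectious virus without needing plaques or a specific antibody, and students only have to call wells positive or negative. C6/36 cells are usually the most permissive of the three because their antiviral RNAi is defective.

Seed 96-well plates with about 20,000 cells per well. The next day, inoculate eight tenfold dilutions with six wells each, and incubate at 28 °C for five to seven days. Fix in 4% formaldehyde, permeabilise with 0.1% Triton X-100, and stain with anti-dsRNA, a fluorescent secondary antibody and DAPI. Calculate titres with a Spearman-Kärber spreadsheet. Once the range is known, five dilutions allow three samples plus uninfected controls per plate, or about fourteen plates weekly.

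A fivefold difference is 0.7 log10 and a single titration has a standard error of roughly 0.3 log10, so use at least three or four biological replicates per group. Comparing individual samples calls for threefold dilutions with eight wells each. Include a single-use aliquot of reference stock in every run to reveal drift between students. Clarify and filter homogenates, add antibiotics, and include uninfected mosquito homogenate to check toxicity.

Before adopting the assay, run a time course to choose the reading day and compare staining with RT-qPCR on the same wells' supernatants. This matters because some viruses, particularly negative-strand ones, produce little detectable dsRNA, and persistent viruses in cell stocks can raise the background. Also watch for clumping and detachment through day seven, since a virus that is harmless in mosquitoes may still damage cells lacking RNAi.

If staining is strong, a fixed-cell ELISA with the same antibody, a peroxidase secondary and TMB can save microscope time. If C6/36 cells show clear cytopathic effect that gives the same endpoints, scoring that is simpler still. If staining fails, score the endpoint wells by RT-qPCR, counting only signal well above residual inoculum. Direct RT-qPCR of the original samples is no substitute, because it also counts non-infectious genomes.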